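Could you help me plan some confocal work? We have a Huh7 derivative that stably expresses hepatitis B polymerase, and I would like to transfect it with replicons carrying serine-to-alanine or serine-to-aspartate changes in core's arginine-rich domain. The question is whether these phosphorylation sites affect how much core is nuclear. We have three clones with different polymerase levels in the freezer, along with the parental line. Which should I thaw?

Most people would take the clone that supports the most replication, but that could understate a nuclear phenotype. In transiently transfected Huh7 cells, core tail mutants reportedly accumulate less in the nucleus when polymerase plasmid is plentiful. Whether stable expression does the same needs testing, so thaw the parental line and your lowest expresser.

1. Put a fixed amount of wild-type replicon, and separately a known nuclear mutant, into both lines.
2. Add parental wells with polymerase plasmid at less than a fifth of the replicon mass, balancing all DNA with empty vector. That starting ratio cannot be converted into a stable expression level, but these wells help separate polymerase effects from clonal quirks.
3. Fix together, use one antibody, and score blind. Measure wild type in each line, since it can be nuclear itself, notably early or when scarce.
4. Blot for core and match levels before interpreting shifts.

If both constructs keep their nuclear share in the clone, use it, with parental controls for every mutant. If either loses it, work in parental cells, where you can turn the dose down.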